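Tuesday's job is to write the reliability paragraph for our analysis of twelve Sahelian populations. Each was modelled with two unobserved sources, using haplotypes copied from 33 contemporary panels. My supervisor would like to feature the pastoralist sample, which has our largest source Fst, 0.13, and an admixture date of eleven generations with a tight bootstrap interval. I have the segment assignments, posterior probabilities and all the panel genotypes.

What would make that 0.13 useful to the model? Some panels would have to sit nearer one source than the other. Without that, the divergence is largely invisible, which is why source Fst can barely track expected accuracy in real samples.

So I need distances to the panels. After confirming that each minor source has a reasonable amount of assigned genome, I'll use Weir–Cockerham Fst with per-site counts, dividing summed numerators by summed denominators. Calling a panel's two distances d₁ and d₂, I'll average (d₁ − d₂)²/[0.5(d₁ + d₂)] over all 33 to obtain Rst.

No threshold exists, so I'll see where the pastoralists fall among the twelve. If they rank low, I'll look for a single panel closest to both sources and get an independent date. Eleven generations could be much too young, and bootstrapping wouldn't reveal that bias.

Even a high rank only earns cautious wording, since Rst is a loose indicator with limited validation. Simulating mixtures and withholding their sources from the donors will show me how inflated our confidence might be.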